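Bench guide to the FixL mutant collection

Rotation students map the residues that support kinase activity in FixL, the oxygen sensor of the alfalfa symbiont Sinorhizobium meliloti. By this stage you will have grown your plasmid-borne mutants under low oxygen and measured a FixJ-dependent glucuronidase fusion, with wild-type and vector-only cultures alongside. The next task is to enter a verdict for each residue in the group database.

Your readings arise at the end of a chain: FixL phosphorylates itself, passes phosphate to FixJ, and FixJ activates transcription. Once the promoter is fully active, faster phosphorylation adds nothing, so a feeble FixL can look healthy.

1. Hold back verdicts on healthy-looking mutants. Repeating cultures or confirming expression cannot distinguish spare capacity from intact catalysis.

2. Assay their purified proteins, since this bypasses the promoter. Give equal amounts [γ-32P]ATP, including wild type and an acceptor histidine-to-alanine blank.

3. Stop reactions while wild-type labeling is still linear, because a plateau would hide defects again. Perform three or more repeats to estimate uncertainty.

4. Run SDS-PAGE and divide blank-corrected autoradiograph signal by Coomassie signal to cancel loading differences. Report the slope over time as a percentage of wild type's.

5. Enter "important" for variants confidently below your cutoff, even with normal glucuronidase. Our arbitrary default is 50%, which must fall outside the variation among wild-type preparations.

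6. Reserve "unimportant under these conditions" for mutants normal in both assays, so that nobody mistakes an untested residue for a dispensable one.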